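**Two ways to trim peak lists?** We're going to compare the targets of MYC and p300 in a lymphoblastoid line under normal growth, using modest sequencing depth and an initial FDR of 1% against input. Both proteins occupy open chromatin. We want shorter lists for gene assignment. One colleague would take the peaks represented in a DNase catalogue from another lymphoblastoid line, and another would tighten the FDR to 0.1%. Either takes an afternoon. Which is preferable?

**Best answer.** One option brings in a different kind of evidence, while the other asks more of the evidence you already have. A score against background doesn't tell you how often calls will hold up elsewhere, so tightening it buys an unknown amount of reliability and also sacrifices weak, real signals.

For proteins like yours, location is informative. Even below 1% FDR, a quarter or more of peaks can be outside accessible chromatin, and that group largely fails ChIP-qPCR. What produces them hasn't been worked out. They're mostly far from promoters, so any that survived your stricter cutoff would look like enhancers. They also tend to lack partner factors, which could make MYC and p300 appear more independent than they are.

Go with the DNase catalogue, even though it isn't from your exact line. For both proteins, keep a peak only when its most enriched 250 bp directly overlaps a sensitive region. Losses vary widely, from about a sixth to over two thirds, and a heavy loss should make you examine the antibody and the match of the map.

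The direct evidence on discarded peaks is thin, so check yours. Pick 10 to 15 at random from each of the kept, discarded and open-but-peakless groups, and run qPCR on two independent ChIPs. If discarded peaks often reach twofold enrichment, revisit the map or the filter. Otherwise, assign genes from the kept lists.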